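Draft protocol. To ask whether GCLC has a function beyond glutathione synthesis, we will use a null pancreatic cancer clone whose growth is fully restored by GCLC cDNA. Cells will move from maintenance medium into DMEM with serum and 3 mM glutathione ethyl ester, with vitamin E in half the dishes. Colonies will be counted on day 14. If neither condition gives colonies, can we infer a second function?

Comments. Off-target editing is the obvious concern, but the cDNA rescue answers it. The weak point is treating a product added outside the cell as a product restored inside. If the replacement never builds up, failed rescue says nothing about other functions.

Even 3 mM ester can leave these cells depleted. Vitamin E is no backstop, since it prevents ferroptosis and they can die largely by apoptosis. Ordinary glutathione deficiency could thus be reported as a new role for GCLC. Reports from other labs are mixed, so check this in your clone.

1. Measure intracellular glutathione in washed, ester-treated cells beside parental cells. Infer nothing about a second function unless it is restored.
2. Add a positive control for colony growth, using fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol. Expect this to support cells without refilling their pool.
3. Keep both ingredients in that control, because glutathione alone can support four days' growth but almost no colonies.
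4. Seed 1,000–3,000 cells per 60 mm dish, and count on days 10 and 17.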